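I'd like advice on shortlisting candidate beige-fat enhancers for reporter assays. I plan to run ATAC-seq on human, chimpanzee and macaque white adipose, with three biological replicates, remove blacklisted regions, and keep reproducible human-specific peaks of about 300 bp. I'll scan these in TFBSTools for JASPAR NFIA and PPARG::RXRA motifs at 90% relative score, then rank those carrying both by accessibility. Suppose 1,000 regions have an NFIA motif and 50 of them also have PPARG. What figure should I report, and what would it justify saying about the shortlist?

Motif matrices summarise sequences that a factor binds, and scanning predicts occupancy only where that factor is present and the DNA is accessible. Open chromatin from adipose tissue meets those conditions reasonably well for PPARG and NFIA. The method itself counts sequence matches, so the direct result is 50 of 1,000, or 5%.

One concern is that PPARG matches might accompany NFIA just as often in any open chromatin. A 300 bp region offers nearly 600 positions across both strands. At a rough chance rate of one per 10,000 to 100,000 positions for a long motif at this stringent threshold, about 0.6–6% of regions would match. Background could therefore explain much of the 5%. That would undermine a claim of enrichment or an adipose signature, but selecting candidates requires neither, and a site can function without being statistically overrepresented. An enrichment claim would need GC- and length-matched peaks scanned identically.

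The other concern is that the material is whole white fat, which contains stromal cells and usually few beige adipocytes. Enhancers that open only on browning may be missed, and PPARG also serves ordinary white adipocytes. This limits completeness and specificity, but the reporter assays are there to resolve activity.

The figure to report is that 5% (50/1,000) of NFIA-motif-containing, human-specific accessible regions also contain a PPARG::RXRA motif at 90% relative score, with the matrix versions stated. Those 50, ranked by accessibility, are a reasonable shortlist for testing in beige and white adipocytes. They can be called candidates carrying both motifs, while co-binding, enrichment and beige-specific activity remain untested.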